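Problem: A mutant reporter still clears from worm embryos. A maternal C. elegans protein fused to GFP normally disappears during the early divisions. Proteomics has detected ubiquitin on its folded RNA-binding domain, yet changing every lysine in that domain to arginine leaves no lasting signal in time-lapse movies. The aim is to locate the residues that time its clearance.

The usual first move is to mutate another domain. That may abandon the right one, because a stabilizing substitution can be cancelled by its companions, possibly through impaired folding. Instead, return to wild type and replace the ubiquitinated lysines individually and as one small group. Compare each variant's brightness with wild type in oocytes, before clearance starts, then score persistence in embryos of matching stage. Loss of an initially faint reporter means little, and even normal starting brightness cannot rule out cancellation. A persistent single mutant would show that the original construct misled you.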